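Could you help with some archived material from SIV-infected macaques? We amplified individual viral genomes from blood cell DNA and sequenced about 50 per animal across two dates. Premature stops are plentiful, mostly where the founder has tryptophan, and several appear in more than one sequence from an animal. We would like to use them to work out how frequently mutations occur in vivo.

Tryptophan stops in cellular DNA point towards APOBEC3 editing, which can hit the same site independently even among 50 genomes. One overall tally would confuse editing with polymerase error, while merging every repeat could discard half or more of the real editing events.

1. Confirm the signature by checking for excess G-to-A changes in APOBEC3-preferred contexts relative to each founder.

2. If it is there, separate all editing target sites, mutated or not, and calculate their own rate as events per target scored. Merge repeats only with evidence of common descent, such as shared linked mutations outside hotspots.

3. At the remaining sites, pool both dates and count each identical stop once per animal and founder lineage. Chance recurrence is negligible here, whereas defective genomes can persist and be copied.

4. Calculate μ = 3N/T from those N events. T sums the possible stop-creating substitutions at the remaining sites across all genomes.

5. Report both rates with intervals, alongside the unmerged result. Few stops may remain outside hotspots, and cellular DNA retains old mutations, so interpret any per-cycle figure cautiously.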